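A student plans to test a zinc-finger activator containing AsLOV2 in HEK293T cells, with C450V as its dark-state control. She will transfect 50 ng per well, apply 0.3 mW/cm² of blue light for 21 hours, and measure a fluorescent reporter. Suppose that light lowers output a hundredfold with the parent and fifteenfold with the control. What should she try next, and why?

Model answer: The design equates a one-residue change with total loss of function. Such changes often leave a remainder, which sustained input and a sensitive output can enlarge. For comparison, p53 held in check by the large T protein still appears to activate its target genes when DNA damage is intense and prolonged.

Here the cysteine mutation is the restraint and the 21-hour exposure is the sustained input. Calling the fifteenfold drop phototoxicity, and dividing it out, could shrink a real hundredfold switch to about sevenfold.

C450V can retain roughly twentyfold switching in such assays, plausibly because the flavin signals without forming an adduct. She should make Q513L, which can remove the response. As this does not hold in every laboratory, she should test both mutants, the parent and the activator lacking AsLOV2, with and without the same illumination. A steady signal without AsLOV2 would point to residual switching in C450V. Q513L qualifies if its background-corrected ratio is near one and it stays about as active as the parent in darkness.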